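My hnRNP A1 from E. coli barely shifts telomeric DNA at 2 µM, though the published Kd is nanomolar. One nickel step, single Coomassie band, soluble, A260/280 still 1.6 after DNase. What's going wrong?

Your protein is most likely already loaded with E. coli RNA. Clean protein has an A260/280 near 0.6, DNase leaves RNA intact, and Coomassie won't show it. The RNA blocks the RRMs and inflates A280, so you may also have much less protein than you think.

To check, treat an aliquot with DNase-free RNase A for 20 minutes and repeat the shift beside untreated protein and an RNase-plus-probe control, since RNase A can bind DNA. Better binding points to RNA. RNase can leave protected fragments or precipitate the protein, so before trusting a shift that stays weak, confirm the protein is soluble and RNA-free (stained gel, plus A260/280 after removing digestion products).

For the next prep, lyse in 1 M NaCl and wash the nickel column with 20 volumes of 1 to 2 M NaCl. Dilute to about 150 mM just before loading onto heparin, then elute with a salt gradient and pool fractions with ratios below 0.7. If RNA persists, try anion exchange, or wash with 6 M urea on the nickel column and refold. Store in at least 300 mM salt, because clean full-length A1 readily phase separates in low salt.

If clean protein still binds poorly, suspect G-quadruplex formation in the probe. Heat and snap-cool it in Tris, and try LiCl in place of KCl or NaCl. Signal stuck in the wells suggests aggregation instead, in which case the UP1 fragment is a better behaved alternative that still binds telomeric DNA tightly.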